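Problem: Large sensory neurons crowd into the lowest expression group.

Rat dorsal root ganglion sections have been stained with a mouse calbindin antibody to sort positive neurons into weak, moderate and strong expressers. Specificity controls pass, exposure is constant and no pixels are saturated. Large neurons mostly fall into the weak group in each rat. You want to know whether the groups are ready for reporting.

Possible causes: These neurons may contain less calbindin, or this antibody may detect it less efficiently in them. Two antibodies can identify the same positive cells yet disagree about which are bright. Masking by fixation, calcium binding or partner proteins is a possible explanation. Evidence for the problem is limited and largely qualitative, so test your own tissue.

What will not help: Adding rats, renormalizing or moving cutoffs leaves a bias tied to cell type intact. Cre reporter brightness cannot settle it either, because a separate promoter drives the reporter.

Remedy: See whether an independent antibody gives the same order.

1. Double-label sections from several rats, adding a rabbit or chicken calbindin antibody, ideally to another epitope. Titrate both reagents, run each alone to reveal competition, and exchange the fluorophores to check for channel effects.

2. Segment neurons on a separate marker. Measure each cell's mean intensity in both calbindin channels and subtract background to obtain A and B.

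3. Keep cells clearly above background and compute d = log2(A/median A) − log2(B/median B) with each field's medians. Plot d by soma size and neuron type, estimating confidence intervals across rats. If large and small neurons sit one unit apart, the reagents disagree twofold about their relative levels. A good overall correlation can miss this when large cells are scarce.

4. Build the three groups from each channel, cross-tabulate membership and repeat the size comparison. Keep the finding if both channels show it in the same direction and differ little relative to the effect. Agreement does not prove that intensity is proportional to concentration.

5. Resolve conflicts with endogenous tagging or mass spectrometry of sorted neurons. Transcript counts help only indirectly. Do not average channels or choose the stronger stain.

If unresolved: Write that large neurons were "less intensely labeled with this antibody," identify it, and note that detection could explain the difference.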